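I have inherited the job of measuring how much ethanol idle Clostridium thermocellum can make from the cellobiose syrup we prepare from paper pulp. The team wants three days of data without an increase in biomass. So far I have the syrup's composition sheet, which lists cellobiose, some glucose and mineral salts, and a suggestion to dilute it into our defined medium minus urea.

Three days is too long to go without nitrogen. I would expect fermentation to fade after the first day, perhaps for lack of ammonium to activate glycolytic enzymes, and I might blame the syrup for the leftover sugar.

I'll keep the urea and make sulfur run out. Sodium sulfate goes, other bulk sulfates become chlorides, and cysteine drops to 0.01 g/L, so I must remove oxygen carefully. Those syrup salts could include sulfate, which I need to measure and, if necessary, remove.

I'll start washed cells near OD600 0.65 and set my clock when they level off at roughly double that. Much more growth would suggest stray sulfur. The recipe is thinly tested even on pure sugar, so I'll check sustained activity with pure cellobiose too, beside complete-medium and sugar-free controls.

My fermented cellobiose is moles lost minus half the net moles of glucose gained, allowing for the glucose already present. I'll divide ethanol, acetate and lactate formed by that amount. Rates will decline, so I'll report them per biomass for each interval, labeled as sulfur-limited.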